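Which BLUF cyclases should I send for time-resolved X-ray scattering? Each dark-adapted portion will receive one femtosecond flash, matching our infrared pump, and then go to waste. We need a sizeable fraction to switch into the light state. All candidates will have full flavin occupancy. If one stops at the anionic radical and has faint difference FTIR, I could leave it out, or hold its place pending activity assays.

Weak signals usually raise the question of missing cofactor, but full occupancy rules that out.

I do pause at dismissing a protein on per-flash and difference data. With sustained driving, an unlikely transition can stock a long-lived state, while molecules that begin in that state escape a subtraction. These effects may explain how an apparently arrested BLUF variant can rival wild-type catalytic efficiency in continuous light.

Accumulation, though, requires repeated chances at excitation, and here each portion gets a single flash. The yield seen with our infrared pump is therefore the relevant yield. Nor could a population that is already lit-like help, because we need molecules that change on cue. A fine rate under a lamp would supply no extra switching in this experiment.

I will leave that variant out without further assays, and send the candidates that show a clear light-state carbonyl near 1694 cm⁻¹ after one pulse.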